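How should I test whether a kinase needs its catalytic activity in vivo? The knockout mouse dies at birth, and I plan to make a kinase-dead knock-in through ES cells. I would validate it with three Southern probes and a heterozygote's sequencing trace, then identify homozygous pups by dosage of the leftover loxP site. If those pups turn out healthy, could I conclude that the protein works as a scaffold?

The usual route is to validate a heterozygote and then assume that homozygotes make only mutant protein, but that validation never shows that the normal exon is gone. A tandem duplication far longer than your Southern fragments can preserve a normal copy on the targeted chromosome, and such an allele can make both proteins. Your healthy pups might then owe their survival to active kinase.

A western blot for total protein will not settle it, because a duplicated allele need not produce more than a normal allele does.

Fortunately, your loxP dosage identifies homozygotes without relying on loss of the normal band. Take DNA from those pups in the final line, amplify across the catalytic codon with primers that work on both versions, and sequence the product.

If normal sequence persists, and does so again in fresh DNA, drop the scaffold interpretation for this line and rebuild it from another clone. If you see only mutant sequence, replacement is proven, so go on to interpret survival as evidence for a noncatalytic role.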